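Read a spacecraft's tally of ice grains hastily, and you may underrate phosphate. One recording mode leaves out the sodium peak that helps classify a grain as salty. Other salts have backup peaks, but phosphate-rich grains lack them and probably go unrecognised. A membership test, you see, can fail one kind of member selectively.

Now let's come down to a mouse.

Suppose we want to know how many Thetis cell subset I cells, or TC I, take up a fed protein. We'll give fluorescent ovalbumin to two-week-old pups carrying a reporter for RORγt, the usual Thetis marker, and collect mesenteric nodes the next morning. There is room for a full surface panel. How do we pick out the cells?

You'll want to start with the family badge, and again that would lose any member who barely shows it. The reporter is our sodium peak, and TC I, lowest in RORγt, are our phosphate grains. Any uptake by the rejected cells would go uncounted.

The space scientist can turn to another recording mode. Our obvious alternative, RORγt fate mapping, misses most of the same cells. And the loss is large, since 40–50% of TC I in these nodes show no reporter. So leave RORγt out of the definition. Gate live CD45+, lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells, and measure ovalbumin across that entire gate.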